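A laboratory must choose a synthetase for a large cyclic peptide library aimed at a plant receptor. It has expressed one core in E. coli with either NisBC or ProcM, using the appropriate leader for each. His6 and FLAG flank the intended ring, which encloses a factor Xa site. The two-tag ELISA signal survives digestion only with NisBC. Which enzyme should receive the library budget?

Signal requires connected tags, and after complete cleavage only a bridge connects them. Thus 100 × digested / mock-digested signal estimates the percentage cyclized. That percentage depends on the enzyme and its whole substrate, tags included. It follows that a low value cannot distinguish a poor enzyme from an unsuitable tag. Highly charged FLAG can suit NisBC yet block modification by ProcM, despite the correct leader. Replace it with the more neutral HA and remeasure against no-enzyme controls before choosing. Evidence for this rescue is limited, so keep FLAG alongside for comparison.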